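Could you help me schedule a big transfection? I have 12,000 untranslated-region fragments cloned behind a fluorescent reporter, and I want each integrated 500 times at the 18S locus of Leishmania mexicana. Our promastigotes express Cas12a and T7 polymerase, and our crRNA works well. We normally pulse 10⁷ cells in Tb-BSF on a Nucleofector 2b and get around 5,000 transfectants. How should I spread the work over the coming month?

Switch to the Lonza Basic Parasite Nucleofector kit, including its cuvettes, and keep the Cas12a cutting. Tb-BSF is roughly 20-fold less efficient on the same program, and your routine would need 1,200 pulses.

Per cuvette, suspend 10⁸ cells in 100 µL of kit reagent. Add 20 µL containing 10 µg each of linearized donor and crRNA template, then pulse once with X-001. Expect about 1% efficiency, so six cuvettes should supply your six million transfectants. That estimate rests on one laboratory's experience, so first check one cuvette by limiting dilution.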